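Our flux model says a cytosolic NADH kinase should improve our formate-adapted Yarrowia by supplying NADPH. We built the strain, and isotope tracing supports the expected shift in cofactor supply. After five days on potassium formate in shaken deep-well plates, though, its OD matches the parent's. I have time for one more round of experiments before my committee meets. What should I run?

Test whether oxidative damage is consuming the gain. Formate inhibits complex IV, and more NADPH may push reactive oxygen species (ROS) higher still. Neither modeling nor tracing captures this.

Move to shake flasks and set up four groups: each strain with acetone alone, and each with 10 mg/L butylated hydroxytoluene from a 1,000-fold acetone stock. Use at least three clones, serial passages and carbon-free controls.

Work out each strain's fold response to treatment, then divide the kinase strain's response by the parent's. You want a quotient above one, supported by a log-scale confidence interval, and the treated kinase strain ahead of the treated parent.

Support for this effect is narrow, and some labs see NADPH lower ROS, so check yours. Stain for 30 minutes with 20 µM dichlorofluorescin diacetate, read at 485/535 nm and normalize to OD. The construct should raise the signal and protection should reverse it. A persistently high signal leaves the question open.

If growth is rescued, propose keeping the kinase and adding cytosolic superoxide dismutase, then retesting the combination.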